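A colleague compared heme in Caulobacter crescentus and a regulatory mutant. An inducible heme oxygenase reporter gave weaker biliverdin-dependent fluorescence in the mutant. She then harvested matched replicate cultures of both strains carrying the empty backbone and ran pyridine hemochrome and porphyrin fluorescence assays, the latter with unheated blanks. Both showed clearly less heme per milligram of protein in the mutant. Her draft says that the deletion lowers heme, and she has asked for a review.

The usual approach is to confirm the fluorescence chemically, which falls short when the assayed cells still carry the heme-consuming reporter. Even uninduced, that construct can make a deletion that raises heme appear to lower it. Here, however, the chemical measurements came from cells with the empty backbone, so no reporter oxygenase was present to disturb them.

Her conclusion stands for these growth conditions. She should report mutant heme divided by wild-type heme for each assay, give confidence intervals from the replicate cultures, and proceed with the draft.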